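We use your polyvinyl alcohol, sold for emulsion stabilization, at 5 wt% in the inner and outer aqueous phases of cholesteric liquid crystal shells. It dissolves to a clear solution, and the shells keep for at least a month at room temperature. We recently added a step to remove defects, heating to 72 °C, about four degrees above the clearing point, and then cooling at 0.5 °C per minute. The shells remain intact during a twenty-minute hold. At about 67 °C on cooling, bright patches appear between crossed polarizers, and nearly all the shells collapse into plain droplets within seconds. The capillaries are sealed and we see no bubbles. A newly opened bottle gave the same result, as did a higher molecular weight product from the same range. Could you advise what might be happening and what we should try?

The most likely cause is the PVA's degree of hydrolysis, so check the label. Emulsion grades are usually 80 to 89% hydrolyzed, and cholesteric shells made with them can survive clearing yet burst as order returns. The bright patches are cholesteric domains nucleating in the isotropic shell. The mechanism is uncertain, but they may push aside PVA held by its acetate groups, leaving bare interface. A new bottle or longer chains would not change that chemistry.

First, try annealing without clearing, which suits your present PVA and is better for removing defects. Even shells that survive clearing return with an irregular texture that heals very slowly. Hold at 62 to 65 °C for a few hours, or overnight if defects remain, then cool as usual. Check the onset of clearing on a few shells and stay at least three degrees below it, since it can differ from the bulk value.

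If you must clear them, use 5 wt% PVA that is at least 98% hydrolyzed in both phases, dissolved at 90 to 95 °C, and anneal below the transition afterwards. Survival may vary with the mixture, so take a small sample of each grade through your cycle and count intact shells. Should that fail, try thicker walls or cooling at 5 to 10 °C per minute, which shortens the time the two phases coexist.

You can also avoid heating altogether by diluting the outer phase to 2 to 3 wt% PVA. Gradual osmotic swelling thins the walls and helps defects disappear.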